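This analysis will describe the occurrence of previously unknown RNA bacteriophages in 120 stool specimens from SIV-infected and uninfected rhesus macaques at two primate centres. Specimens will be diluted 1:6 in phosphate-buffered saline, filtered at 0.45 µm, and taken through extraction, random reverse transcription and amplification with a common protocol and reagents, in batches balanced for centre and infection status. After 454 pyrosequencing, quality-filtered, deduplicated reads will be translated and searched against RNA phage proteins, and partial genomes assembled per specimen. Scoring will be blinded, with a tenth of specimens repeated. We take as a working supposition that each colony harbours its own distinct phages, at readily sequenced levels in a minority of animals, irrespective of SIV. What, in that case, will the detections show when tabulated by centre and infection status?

Each phage will be tabulated separately, since two colonies could have similar overall detection rates while sharing no phages. Random amplification also picks up nucleic acid from reagents, so we have considered whether contamination could imitate the expected pattern. To do so, it would have to follow the centre of origin. Both centres share the reagents and are balanced within batches, so a reagent contaminant would appear in specimens from both, either throughout the study or in particular batches. It would not sort distinct phages by colony, and a separation by centre can therefore be attributed to the specimens.

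Phages at readily sequenced levels should give multiple distinct reads and partial genomes in carriers, and repeated specimens should largely agree with their first results. With few carriers, some chance imbalance between SIV groups is expected.

The table will therefore show most specimens negative and a minority clearly positive at each centre. Each phage will be confined to one centre, where it will occur in roughly similar proportions of infected and uninfected animals.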